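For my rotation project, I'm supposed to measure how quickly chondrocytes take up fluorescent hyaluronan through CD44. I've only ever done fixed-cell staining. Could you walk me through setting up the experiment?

The easiest route is a time course in which you feed live cells fluorescent hyaluronan and fix them at intervals, so most of it will be familiar. Seed chondrocytes on coverslips and use them about 70% confluent. Give freshly isolated cells two or three days to recover CD44, and keep passages low.

Their own hyaluronan coat can block binding, so remove it with Streptomyces hyaluronidase, about 2 U/mL for an hour at 37°C, and wash thoroughly. Add labelled hyaluronan at around 50 µg/mL for 0, 1, 2, 4, 8 and 24 hours, staggering the starts so everything finishes together. Use one high molecular weight batch throughout, because size affects uptake.

Much of the signal will be on the surface, so wash and repeat the digestion before fixing in 4% paraformaldehyde for 15 minutes. Skip permeabilization, add DAPI and take confocal stacks at identical settings. Plot background-subtracted fluorescence for at least 50 cells per point, and take the early slope as your rate across three experiments. For higher throughput, trypsinize and use flow cytometry.

Include unlabelled cells for autofluorescence, a 4°C incubation to check stripping, and excess unlabelled hyaluronan as a competitor. To show CD44 dependence, compare a blocking antibody validated for your species with its isotype control. Pilot just 0, 4 and 24 hours first to save probe.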